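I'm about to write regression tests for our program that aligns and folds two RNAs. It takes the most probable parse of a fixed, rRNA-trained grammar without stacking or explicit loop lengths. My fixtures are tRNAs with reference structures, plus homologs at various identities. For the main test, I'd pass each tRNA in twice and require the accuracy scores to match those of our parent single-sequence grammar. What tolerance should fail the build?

That test could reject correct code. With a tRNA in both slots, such a grammar keeps roughly the same sensitivity but calls extra pairs, losing around 10 points of positive predictive value (PPV).

Build the main accuracy test on partners of 55–80% identity, where both scores should beat the parent grammar by about 20 points. Give the two grammars identical training structures, count pairs in the target only, and sum over fixtures. Assert separately on sensitivity, which is correct over reference pairs, and PPV, which is correct over predicted pairs.

Keep the duplicated inputs as a second test, and bootstrap each score's difference from solo folding. A sharp sensitivity loss should fail the build and send you into the code. A loss in PPV alone is the model's overcalling and should pass, as should no loss at all. Log sensitivity divided by PPV to track predicted pairs per reference pair.

Then save each test's scores from a reviewed build, and compare future builds with those separate baselines.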